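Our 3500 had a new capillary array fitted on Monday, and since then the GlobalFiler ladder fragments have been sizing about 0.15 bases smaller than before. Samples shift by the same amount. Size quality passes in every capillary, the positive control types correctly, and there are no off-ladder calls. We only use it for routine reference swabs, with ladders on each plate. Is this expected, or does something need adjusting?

Yes, that's expected, and nothing needs adjusting. Fragment sizes are calculated relative to the internal size standard, and small differences between arrays, along with fresh polymer or buffer, slightly change how the STR fragments migrate against it. A consistent shift of 0.15 bases after an array change is unremarkable.

It doesn't affect your genotypes because the software offsets the allele bins using the ladders run with the samples. Since both have moved together, you haven't used up any of the usual window of 0.5 bases either side of each ladder allele. Your passing size quality, correct positive control and lack of off-ladder calls all confirm that this is working. Leave the bins, size standard definition and run module as they are, and report the plates run since Monday as normal.

To close out the change:

1. Check that the spatial calibration, and the spectral calibration your procedure requires after an array change, were recorded at fitting.
2. Log the array serial number, installation date and shift, along with the passing ladder and control results. That may also cover your performance check, if your SOP calls for one.
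3. If you chart absolute fragment sizes, mark Monday as a new baseline so that the step isn't later mistaken for drift.
4. Keep running about one ladder per 24 samples, which is every three injections on an eight-capillary 3500 or every injection on a 3500xL.

The one thing to avoid is analysing new samples against ladders from the old array, or the reverse, so keep each plate with its own ladders if you combine or reanalyse runs.

I'd only look again if samples started drifting away from the ladder within a plate, peaks broadened, or one capillary repeatedly failed sizing. In that case, start with polymer and buffer age, bubbles in the pump and swings in room temperature.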